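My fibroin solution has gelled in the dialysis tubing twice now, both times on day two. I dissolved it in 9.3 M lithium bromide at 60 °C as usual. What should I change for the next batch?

My best bet is that the fibroin is too concentrated or too warm once the protective lithium bromide has gone, which happens around day two. Next time, dilute the dissolved silk to about 10% w/v, dialyze at 4 °C against fresh ultrapure water, and stop by 48 hours.

If you already work cold and dilute, check these in order:

- Acidic or contaminated water promotes gelling. Try another supply, especially if the bath falls below about pH 5.5, or adjust the early baths to pH 8 to 9.
- Leftover sericin or undissolved fibers can encourage aggregation. Boil for 30 minutes in 0.02 M sodium carbonate, rinse well, and expect 25 to 30% weight loss. If dissolution leaves strands, use fresh lithium bromide, since damp salt makes a weak solution.
- Shear can seed a gel. Stir slowly, leave slack in the tubing, and avoid squeezing or foaming.

For a quick diagnosis, split the batch into three bags: one as usual, one diluted and cold, and one diluted and cold in different water. Use at least 100 volumes of water, with six changes. If all three gel, try new cocoons or a 45 to 60 minute boil, accepting shorter chains.

Pull any bag that starts turning cloudy. Centrifuge the finished solution twice at about 12,000 g for 20 minutes, then refrigerate it.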